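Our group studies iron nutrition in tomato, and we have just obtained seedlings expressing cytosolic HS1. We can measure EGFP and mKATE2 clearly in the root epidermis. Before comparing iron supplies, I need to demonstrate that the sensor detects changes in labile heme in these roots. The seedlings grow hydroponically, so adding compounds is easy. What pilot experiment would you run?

The usual first move is to add hemin to the medium, but do not let that decide the sensor's fate. In leaf discs, surfactant-free hemin can fail to shift even cytosolic readings, probably because too little is absorbed. Reports from different labs disagree, and roots may behave differently, so compare treatments directly.

Give seedlings of equal age one of three treatments for about 24 hours, each with a matched vehicle:

- Use 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, in darkness, to increase heme production.
- Use 125, 250 and 500 µM gabaculine to reduce production.
- Use 0.5 mM hemin to test external delivery.

These are leaf doses, so watch root health. In leaves, the first two work in the cytosol, plastids and mitochondria, while nuclei change very little.

Image the same root zone and calculate summed EGFP/summed mKATE2. Proceed if ALA decreases it, gabaculine increases it and untreated values are unrelated to sensor abundance. If hemin alone fails, investigate its delivery.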